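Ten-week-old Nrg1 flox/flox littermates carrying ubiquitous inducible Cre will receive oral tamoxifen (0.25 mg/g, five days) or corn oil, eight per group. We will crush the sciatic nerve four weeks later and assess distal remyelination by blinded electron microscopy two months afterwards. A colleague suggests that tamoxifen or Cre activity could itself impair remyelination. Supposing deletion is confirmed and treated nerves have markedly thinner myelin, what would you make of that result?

If I wrongly blamed NRG1 despite confirmed deletion and normal repair in the oil group, where would the error have entered? It would be at dosing, since only the deleted mice experience tamoxifen and strong nuclear Cre activity.

For tamoxifen to explain the result, it would have to persist or leave lasting damage. The dose is substantial, but the drug and its active metabolites clear over days in mice. Little should remain at four weeks, and remyelination starts later still. Cre can damage DNA, particularly in dividing cells, but adult Schwann cells are largely quiescent during induction, and Cre activity should have subsided before the crush makes them proliferate. Either insult would need to leave myelin markedly thin about three months after dosing. That seems unlikely in otherwise healthy animals, whereas deletion is permanent and NRG1 signalling is an established regulator of myelin thickness.

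I could also go wrong by attributing the effect specifically to axons. Ubiquitous deletion removes the NRG1 that Schwann cells produce after injury too, so this design cannot separate the sources.

I would read markedly thinner myelin, meaning higher g-ratios at matched axon diameters, as good evidence that NRG1 is needed for normal remyelination at two months. It wouldn't distinguish delayed repair from a permanent deficit. Tamoxifen-treated Cre-positive mice without floxed alleles would formally test your colleague's suggestion, but I'd expect them to remyelinate normally, and their absence doesn't overturn the interpretation.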